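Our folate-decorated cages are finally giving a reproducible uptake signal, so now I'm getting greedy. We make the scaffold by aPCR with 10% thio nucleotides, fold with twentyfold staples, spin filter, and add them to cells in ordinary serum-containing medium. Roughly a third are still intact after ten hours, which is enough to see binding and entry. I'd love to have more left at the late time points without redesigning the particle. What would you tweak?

I'd first raise the thio fraction to 20%: for 200 µM of each nucleotide, use 160 µM normal and 40 µM alpha-thio. Ten percent protects very little, whereas 15 to 20% could leave roughly half of a small wireframe intact at ten hours. Don't go much higher. Folding suffers by about 35%, while the PCR still works, and misfolded cages degrade readily. Extra staples are unlikely to rescue them, and heavy substitution can also increase nonspecific cell binding. The optimum may vary with design, so try 15 and 20% in small aPCRs and check folding by gel and AFM against unmodified scaffold before scaling up.

If you need more, these are the next things I'd try:

- Coat the finished cages with oligolysine-PEG (K10-PEG5k), which often extends survival in serum severalfold and leaves your folding protocol alone. After spin filtering, mix at about one lysine amine per DNA phosphate and leave for 30 to 60 minutes at room temperature. Try half that ratio too, because PEG can hide folate on a short linker. Coating can also change how the cages enter, so repeat your uptake assay with folate-free cages and with about 1 mM free folate as a competitor.
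- Lower the nuclease load. Dropping to 2 to 5% serum, or using serum-free medium during exposure, is the cheapest fix if your cells tolerate it. Standard heat inactivation at 56 °C leaves considerable activity, so also compare serum lots.
- Protect the staples, since the thio nucleotides currently cover only half your DNA. Two or three phosphorothioate linkages at each end slow exonucleases. Start with the folate strands and any exposed overhangs.

Before ordering anything, incubate cages for ten hours in folding buffer, serum-free medium and complete medium, all at 37 °C. Loss only with serum points to nucleases. Loss in both media suggests that low magnesium is contributing, which the coating also helps. Then compare your best candidates at 0, 10 and 24 hours, ideally in medium taken from your cells.

Coated cages often stay in the gel well, so strip them with chondroitin sulfate or dextran sulfate before loading, and treat the time zero sample identically. Keep using structural integrity as your measure, because dye released from digested staples can accumulate in cells and look like excellent late uptake.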